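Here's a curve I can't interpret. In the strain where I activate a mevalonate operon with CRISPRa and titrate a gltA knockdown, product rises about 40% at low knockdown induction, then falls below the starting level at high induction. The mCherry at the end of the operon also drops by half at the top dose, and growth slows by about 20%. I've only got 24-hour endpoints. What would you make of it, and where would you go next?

This looks like a real optimum. Mild gltA knockdown spares acetyl-CoA for mevalonate, while strong knockdown starves the TCA cycle and glutamate supply, reducing growth and protein synthesis. The mCherry drop is the useful clue, because it suggests you are losing pathway enzyme at the top dose, which could outweigh any gain in precursor.

There is a close second explanation, though. The gltA guide may be competing with the activation guide for dCas9, so inducing the knockdown turns your operon down. That is more likely if you pair a plain sgRNA with an MS2 scaffold RNA, since the plain guide seems to capture dCas9 better, though not in every setup. A halving of mCherry with only 20% slower growth fits competition well, and both could be happening. First check that the drop survives normalising to OD, and that product per OD falls too, since lower biomass could explain part of each.

The deciding experiment is the same titration with a non-targeting guide on the same scaffold in place of the gltA guide. If mCherry still falls, the cause is competition or the inducer itself, and an inducer-only control separates those. If it holds, the cause is the knockdown. Add a set with the gltA guide and 5 to 10 mM glutamate, where rescue would point to citrate synthase being too low.

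Use about six doses, clustered around your current peak, in triplicate. Sample at 4, 8, 12 and 24 hours for OD, mCherry, product, glucose, acetate and pH. An endpoint cannot distinguish a culture that produces less from one that is merely late, so add 48 hours as well. Rising acetate would mean that the spared acetyl-CoA is overflowing because the pathway can't take it.

For competition, give the gltA guide the activation guide's MS2 scaffold if they differ. It should still repress when bound downstream of the promoter, but recheck the knockdown and the mCherry curve. You can also express less gltA guide or modestly more dCas9, though extra dCas9 may only partly help and can be toxic. For metabolic limitation, delay the knockdown until the cells have built biomass and enzyme, trying mid and late exponential phase, since existing GltA takes a few divisions to dilute. For overflow, strengthen the pathway, starting with HMG-CoA reductase.

Whichever it is, the 40% gain is worth keeping. A mismatched gltA guide at full induction often holds a partial knockdown more reproducibly than a low inducer dose. It still ties up dCas9, though, so rule out or fix competition first.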